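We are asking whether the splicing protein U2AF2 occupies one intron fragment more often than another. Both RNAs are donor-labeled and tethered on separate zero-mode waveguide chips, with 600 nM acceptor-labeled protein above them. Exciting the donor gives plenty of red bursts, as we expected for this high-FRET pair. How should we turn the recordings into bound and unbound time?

Count a burst only when the donor falls with it. Protein adsorbed to the waveguide adds red light while leaving the donor unchanged, so a FRET efficiency threshold would inflate both occupancies.

Subtract background and bleed-through, and discard dark-donor periods. Find each molecule's unbound donor level, D0, from its upper plateau median. Multiply the acceptor intensity by the squared donor change, **M = A × (D − D0)²**. Because brightness varies among wells, draw a separate cutoff for each trace between its near-zero baseline and its clear events. Time above that cutoff is bound time.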